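Reading hastily, I would have blamed weak plasmid expression in primary blood vessel cells on too little DNA. Yet adding more helps only inconsistently. The cells probably recognise the DNA as foreign and suppress its expression. What I take away is that a procedure can itself depress the function it is meant to reveal.

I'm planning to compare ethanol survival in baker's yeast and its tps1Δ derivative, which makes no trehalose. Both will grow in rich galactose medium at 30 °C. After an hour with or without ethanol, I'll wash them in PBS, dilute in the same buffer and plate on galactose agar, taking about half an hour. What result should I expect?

I too will be doing something to live cells just before judging them, so their response could look like an inborn weakness. My wash corresponds to the transfection, and colony formation to expression, though no immune response is implied. The closer warning is that lactate-grown Candida albicans tps1Δ cells lose viability within 20 minutes in PBS, apparently from hypoosmotic shock. For my species and medium, that is only a suspicion.

If it holds, mutant counts will be low even without ethanol. The survival ratio could err either way, although ethanol-damaged membranes might well make the buffer more lethal and exaggerate the mutant's defect.

I therefore can't predict a trustworthy number, because normalising removes dilution losses only when they are equal. First I'll hold both strains, with and without ethanol treatment, for 30 minutes in PBS, growth medium and 1 M sorbitol. A harmless diluent should match the counts from medium in every group. I'll keep PBS only if it passes. Otherwise I'll use sorbitol, provided that it passes, for every wash and dilution.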